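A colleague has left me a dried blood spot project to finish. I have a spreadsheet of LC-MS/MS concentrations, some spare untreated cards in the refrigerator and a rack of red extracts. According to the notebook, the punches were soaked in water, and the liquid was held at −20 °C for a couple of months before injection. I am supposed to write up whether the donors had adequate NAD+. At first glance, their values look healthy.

Red extracts mean that protein came off the paper, and nothing in this notebook would have inactivated the enzymes. My instinct is to treat old measurements as minimum values, because NAD+ declines on cards. In frozen water, however, it can double or nearly triple, probably because enzymes keep producing it.

Each reading is approximately the true concentration × card retention × uncorrected recovery × fold change in the eluate. If 60% reached the tube and then increased 2.5-fold, I would overstate the donor's level by half. I therefore cannot call these donors adequate, and the increase is too inconsistent for one correction factor.

I will re-extract the spare spots if their storage can be validated, and otherwise recollect on guanidinium-coated cards. New eluates will contain labelled internal standard and will either run immediately or receive two volumes of acetonitrile before freezing.

Little is known about the time course, so I will check cards and extracts separately at our own durations, including low donors, and require 100 × stored / initial to stay within 85–115%.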